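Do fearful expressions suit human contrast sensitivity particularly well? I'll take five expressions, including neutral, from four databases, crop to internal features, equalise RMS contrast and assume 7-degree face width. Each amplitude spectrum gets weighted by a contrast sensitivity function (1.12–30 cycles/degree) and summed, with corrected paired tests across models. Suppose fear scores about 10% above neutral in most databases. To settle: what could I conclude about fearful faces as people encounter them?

If I imagine this conclusion proving wrong despite agreement across databases and sound paired tests, I look for a step that all the images shared. Equalising RMS contrast is the obvious one. The weighted amplitude sum scales directly with contrast, so each face's original score is its equalised score multiplied by its original RMS contrast, up to a common constant. The analysis keeps the distribution of contrast across frequencies and discards its overall amount, although people encounter both.

How much would that have to matter? The unequalised fear-to-neutral ratio would be about 1.10 times the ratio of their original RMS contrasts. If fearful faces naturally have about 9% less contrast, the advantage disappears, and beyond that it reverses. I can't dismiss a difference of that size, since raising the brows, exposing the sclera and opening the mouth alter the very features that dominate a tight crop. Nor can I assume its direction, because teeth and eye whites may add contrast while smoothed shadows remove it. Every database would inherit the same rescaling, so their agreement offers no protection.

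I also wonder about the 7-degree width, which corresponds to a face a little over a metre away. That is reasonable for conversation, but greater distances shift facial detail to higher retinal frequencies, so I would treat it as a limit on scope.

I could conclude that, at matched RMS contrast and this size, cropped fearful faces have about 10% more sensitivity-weighted amplitude than neutral ones. I could not conclude that they have an advantage as people encounter them. To settle that, I would repeat the calculation on unequalised, linear-luminance images with consistent lighting and exposure within each model, report native RMS contrast by expression, and include whole faces at several distances. Fear would also need to beat the other expressions before I called it particularly well suited.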